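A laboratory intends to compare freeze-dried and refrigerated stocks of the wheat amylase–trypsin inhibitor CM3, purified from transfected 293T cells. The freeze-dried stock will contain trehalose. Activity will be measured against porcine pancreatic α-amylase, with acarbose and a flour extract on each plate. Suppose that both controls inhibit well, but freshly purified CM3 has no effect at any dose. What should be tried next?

A faulty assay is the natural suspect, but two working controls show that it can detect inhibition.

The weak link is the expectation that a recombinant subunit will behave like the material in which its activity was discovered. Producing a protein alone in a new host removes its usual partners and can alter its modifications or folding. Any of these might cost it an activity, and the explanation for CM3 is unknown. Here the flour extract contains assembled native inhibitors, whereas the sample contains a single subunit. Calling the sample spoiled could mean discarding usable protein and remaking it with the same result.

Recombinant wheat inhibitors of this family can lack both of the activities they are named for. This is reported for human-cell CM3 and for 0.19, CM1 and CM3 from Pichia, so neither trypsin nor a move to that yeast is a promising rescue. Human-cell CM3 does inhibit α-glucosidase, a sparsely documented property that could not have been deduced from its name.

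Try yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8. Mix 50 µL with 50 µL of each CM3 dilution, wait 15 minutes at 37 °C, add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, and record the slope at 405 nm. Remove or match the trehalose, which can interfere. If fresh protein still does nothing, test α-glucosidase from another source before judging it damaged.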